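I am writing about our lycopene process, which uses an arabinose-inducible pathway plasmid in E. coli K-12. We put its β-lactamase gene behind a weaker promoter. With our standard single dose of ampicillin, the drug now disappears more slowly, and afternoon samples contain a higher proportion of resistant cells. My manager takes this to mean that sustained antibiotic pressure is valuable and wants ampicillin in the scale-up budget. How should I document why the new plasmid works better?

Before you budget for ampicillin, find out whether the advantage needs it. Your new cells also make less β-lactamase, and that saving could matter even beside a demanding pigment pathway. A single dose may be destroyed so early that most production is unselected with either plasmid. Repeating the standard process would leave this unresolved.

First, set up eight conditions in replicate: old or new plasmid, with or without ampicillin, and with or without arabinose. The induced flasks lacking ampicillin matter most. The uninduced ones show whether pigment production is what drives loss.

Second, sample as you induce, at intervals of a few hours, and the following day. An advantage can be clear in the afternoon and largely gone by morning.

Third, determine the carrier fraction by dividing colonies on ampicillin agar by colonies on drug-free agar. Check the plates with the bare host and both strains. The weakened marker may need 20 µg/mL, since 100 µg/mL can kill cells that still have it.

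Fourth, work out the new plasmid's fraction minus the old one's for each condition. If the difference is similar with and without ampicillin, longer selection is not responsible. If omitting the drug narrows or erases it, your manager's reading gains support.

Fifth, assay the broth over time to see how long it exceeds the host's minimum inhibitory concentration. Do not calculate this from the half-life. See whether the extra inhibitory time covers much of the period when plasmids are lost.

For now, list slower drug breakdown as its own finding and lower marker burden as the leading hypothesis. That expectation rests on reduced marker translation in T7 cultures, so applying it to your promoter change is plausible but untested. Even a gain without drug would not prove the mechanism. Measure lycopene too, because delayed plasmid loss need not increase yield.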